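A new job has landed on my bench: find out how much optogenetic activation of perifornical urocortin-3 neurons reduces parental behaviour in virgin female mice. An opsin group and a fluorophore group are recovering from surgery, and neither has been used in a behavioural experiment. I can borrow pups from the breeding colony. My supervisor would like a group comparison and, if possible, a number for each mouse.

I should stimulate during each female's first meeting with pups and use the order ON, OFF, ON. My habit is to collect a stable baseline, but that would be a parenting lesson, and one unstimulated lesson can make care resistant to this stimulation. Familiarisation and screening pose the same danger, while counterbalancing would expose half my mice to it.

1. I will keep about fifteen females per group pup-naive, habituating them only to the room and tether.
2. I will run the three sessions a day apart, with the same order and light in controls.
3. I will place two pups, one to four days old, opposite the nest in the home cage. Five minutes after first snout contact I will remove them, or immediately if one is bitten.
4. I will log pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Non-retrievers stay in, with censored latencies.
5. I will test the group-by-session interaction. Controls should improve, and the deficit should appear mainly in the second ON session, so a dull first day is no reason to quit.

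For each mouse, I will calculate d = OFF − second ON, separately for fraction retrieved and fraction of time in the nest with pups. Then z = (d − mean control d) / s corrects for practice, with s the pooled within-group standard deviation of d. The average of the two z values rises with suppression.

That score is unvalidated. I need to see that controls improve, that scores spread more in opsin mice and track latency changes, and that locomotion, expression and placement do not explain them. I will also compare groups during OFF, because lingering suppression would shrink d.

The evidence on order is sparse, so I will pilot both orders if mice allow. My design cannot separate acute from cumulative effects.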